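How much does a label tell you? A green tea extract sold for its antioxidants can make the water in margarine far more acidic than those compounds would explain. Most of the powder is other material, possibly including added acid.

Or take two virus stocks, applied to airway cells at equal infectious doses. One can grow worse, probably because it carries defective particles that nobody counted, and the strain gets the blame. Both times, something unlisted travels with the particular preparation.

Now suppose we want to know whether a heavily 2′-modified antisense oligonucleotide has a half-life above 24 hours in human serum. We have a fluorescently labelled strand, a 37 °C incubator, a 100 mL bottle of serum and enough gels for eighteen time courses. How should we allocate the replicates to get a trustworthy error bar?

Our bottle is the extract or the stock, and its unlisted cargo is nuclease activity. Eighteen repeats would give a tight error bar that omits all variation between sources, perhaps around a very unrepresentative value.

For heavily modified aptamers, human sera can give half-lives over tenfold apart, enough to pass or fail the same molecule. For antisense chemistry, that is a suspicion to check. So spend the eighteen on three independent sera, two molecules and three repeats. Make the second molecule a clinically validated antisense drug of similar chemistry. Skip heat inactivation, sample from five minutes to a day or longer, and report the candidate-to-drug half-life ratio separately for each serum.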